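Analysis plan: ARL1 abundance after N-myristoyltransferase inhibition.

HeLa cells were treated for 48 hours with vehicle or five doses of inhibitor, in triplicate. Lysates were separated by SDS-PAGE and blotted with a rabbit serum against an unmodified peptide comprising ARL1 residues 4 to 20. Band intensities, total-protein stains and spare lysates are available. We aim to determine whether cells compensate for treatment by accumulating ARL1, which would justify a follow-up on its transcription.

Each band arises from a mixture of myristoylated and unmodified ARL1, weighted by how well the serum binds each form. Sera against N-terminal peptides can almost entirely miss the myristoylated form, even after denaturation and with Gly2 outside the peptide. The inhibitor could therefore strengthen the band without increasing ARL1. Because support for this is limited to one antiserum, we will calibrate ours.

Total ARL1 will be measured with an antibody against a distant epitope and corrected for loading. Only an increase in that measurement will trigger the transcription work.

Standards will be recombinant ARL1 made with and without the transferase, with complete modification confirmed by a 210 Da mass increase. Dilutions will be probed with both antibodies. Within the linear range, serum-to-reference ratios will be normalized to the unmodified standard, giving r for the modified standard and R for each lysate.

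If r is near one, the existing intensities stand. If it is near zero, we will report the unmodified fraction as (R − r)/(1 − r), after checking this relation on known mixtures.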